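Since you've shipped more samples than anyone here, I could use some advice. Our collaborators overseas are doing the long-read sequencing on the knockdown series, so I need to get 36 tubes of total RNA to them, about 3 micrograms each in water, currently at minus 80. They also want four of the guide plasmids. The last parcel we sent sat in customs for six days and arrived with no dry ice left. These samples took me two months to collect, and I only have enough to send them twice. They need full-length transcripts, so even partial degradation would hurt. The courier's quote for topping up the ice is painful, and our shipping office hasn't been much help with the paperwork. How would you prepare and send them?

I'd send one set on dry ice with a specialist courier that replenishes it in customs, and keep the other at minus 80. The fee hurts less than losing two months, and your collaborators may split it.

- Use screw-cap, low-bind tubes, bagged and boxed. Avoid extra thaws, and record concentrations and integrity for comparison on arrival.
- Pack 15 to 20 kg of dry ice in a thick, vented polystyrene box. Allow for losing roughly 2 to 3 kg daily.
- Label it UN1845, Class 9, with the net ice weight. A trained shipper must handle this, which the courier can often arrange.
- Describe the contents on the invoice as purified, non-infectious RNA for research, with source species and a nominal value. Have the recipient confirm permits and get their broker to review everything beforehand.
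- Ship on Monday, avoiding holidays at either end.

If replenishment is unaffordable, add 0.1 volume of 3 M sodium acetate and 2.5 to 3 volumes of ethanol, plus glycogen if their protocol allows. Precipitated RNA tolerates warming much better, though you'll lose a little and must declare the ethanol. Trial recovery and integrity with spare RNA left at room temperature for a week.

Post the plasmids separately, about a microgram each dried on filter paper, and email the maps.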